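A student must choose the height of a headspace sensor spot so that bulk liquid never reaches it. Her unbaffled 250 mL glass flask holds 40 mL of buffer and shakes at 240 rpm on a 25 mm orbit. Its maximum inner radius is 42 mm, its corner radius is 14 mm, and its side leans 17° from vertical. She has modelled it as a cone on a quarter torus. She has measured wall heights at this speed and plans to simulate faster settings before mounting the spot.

The cone sits on an arc that stops at vertical, so the modelled wall abruptly changes direction by 17° where real glass curves smoothly.

**1. Why could this put the sensor in the wrong place?**

The kink can lower the predicted crest and tail by up to about 15 mm, probably by disturbing liquid that crosses it. A spot that seems clear could be washed on every orbit. Volume or paraboloid estimates miss this because the wall shifts by under a millimetre. Modest changes in contact angle or surface tension do little, and the thin water film need not be resolved.

**2. How should she build the calculation?**

Above all, she should continue the arc through 90° + α, here 107°. With R = 42 mm and r = 14 mm, the cone begins at height r(1 + sin α) = 18.1 mm and radius R − r(1 − cos α) = 41.4 mm.

She can then use a volume-of-fluid solver with k-ω SST and 140 µm wall cells. For frequency n = 4 per second and orbit d₀ = 0.025 m, the rotating horizontal acceleration (2πn)²d₀/2 is 7.9 m/s².

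**3. What must she verify before choosing a height?**

She should plot where liquid fraction crosses 0.5 against angle from the centrifugal force, at about 0.05 to 1 mm from the wall. A flat trace indicates film, so she moves inward until the outline settles. She then compares leading edge, crest and tail with her measurements. The tail is least reliable, but a low one with a shoulder at the join implicates geometry.

Integrated viscous plus turbulent dissipation should approximate P = ρn³d⁴V^(1/3)(70/Re + 25Re^−0.6 + 1.5Re^−0.2). Here d = 2R, V is fill volume and Re = ρnd²/η, with density ρ and viscosity η in SI units.

Even a smooth model may put the crest 3 mm low, so she adds that to her clearance. She cannot simply add a fixed correction to the old model, because the kink's effect at different speeds is not established.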